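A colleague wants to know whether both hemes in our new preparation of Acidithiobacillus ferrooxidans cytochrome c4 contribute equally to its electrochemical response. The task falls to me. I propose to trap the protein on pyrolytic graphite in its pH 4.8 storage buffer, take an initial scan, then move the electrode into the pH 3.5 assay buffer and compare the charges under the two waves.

Each wave arises as one heme gives up or accepts an electron during the potential sweep. Its area therefore counts the hemes of that kind communicating with the graphite, and two fully responding hemes should contribute about equal charge.

That count would be a poor guide to sample quality if acid cut off communication with an otherwise folded protein. AcoP has that difficulty, losing most of its graphite signal at pH 3.5 and below. My sample, however, is cytochrome c4, whose two waves both survive on graphite at 3.5, and I am going no lower. The ordinary reading of the areas applies.

After the transfer, I'll let the buffer equilibrate and record slow, repeatable cycles. I'll subtract the baseline, fit the two components and divide each current–potential area by the scan rate to obtain charge. Trying several reasonable baselines will show how precise the ratio is.

I'll go ahead on the same film, and conclude that the hemes contribute equally if the ratio is one within that uncertainty.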